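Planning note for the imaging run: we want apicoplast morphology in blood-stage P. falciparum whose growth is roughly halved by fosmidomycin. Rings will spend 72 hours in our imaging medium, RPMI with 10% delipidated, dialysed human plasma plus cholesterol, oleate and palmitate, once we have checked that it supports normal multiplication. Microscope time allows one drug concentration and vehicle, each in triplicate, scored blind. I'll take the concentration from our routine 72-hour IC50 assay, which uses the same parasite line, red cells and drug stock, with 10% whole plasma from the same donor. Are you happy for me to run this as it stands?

Borrowing an IC50 works when the two cultures present the drug with the same problem. The line, red cells, stock, donor and duration all match here. Fosmidomycin acts within the first cycle, so the delayed death seen with apicoplast translation inhibitors is not a concern. It is also very polar and binds little to plasma protein, so removing lipids should barely alter its free concentration.

What remains is whether the parasite depends equally on the inhibited pathway in both media. Fosmidomycin blocks synthesis of the isoprenoid precursors needed for protein prenylation, ubiquinone and dolichols. Parasites can also use external prenyl alcohols, and geranylgeraniol can partly protect them from the drug. Whole plasma carries isoprenoid lipids that delipidation would largely remove, and cholesterol, oleate and palmitate cannot replace them. The routine IC50 may therefore include some protection that the imaging medium lacks.

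Normal multiplication in that medium would not settle the matter, because untreated parasites make their own isoprenoids. The loss of an external supply would show only when synthesis was inhibited. Whether this donor's plasma supplies enough to shift the curve substantially is uncertain, but the expected direction is greater sensitivity in the imaging medium. With only one concentration, even a modest shift could turn half inhibition into near arrest, and the images would then describe dying or developmentally stalled parasites. Replication and blind scoring would not correct that.

One change is advisable before the run. Add a 72-hour fosmidomycin dilution series to the planned growth check in the imaging medium, starting with rings at the intended parasitaemia and haematocrit, and take the imaging concentration from that curve. This uses no microscope time, and the rest of the design can stay as written.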